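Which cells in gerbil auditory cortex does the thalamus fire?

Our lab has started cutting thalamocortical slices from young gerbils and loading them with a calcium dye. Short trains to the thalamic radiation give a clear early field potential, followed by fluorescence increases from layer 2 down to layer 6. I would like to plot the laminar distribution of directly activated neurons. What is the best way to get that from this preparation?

Map in high-divalent ACSF, at a current that reliably evokes network bursts in normal ACSF but none after the switch, and first confirm that the early field potential is preserved.

Those bursts, or UP states, probably explain your responses in every layer. Calcium signals are too slow to distinguish burst spikes from thalamically driven ones. Weakening the shock seems the natural fix, but in mouse auditory slices UP states often appear before short-latency spikes as current rises, so the direct responders disappear too.

That ordering rests on sparse mouse evidence. Test it in gerbils by recording spikes across a range of intensities. If reliable, pulse-locked firing begins well below the UP-state threshold, you may not need a special bath. Otherwise, proceed as follows.

1. Choose the field where layer 4 gives its largest early response.
2. Watch throughout for UP states, seen as sustained layer 5 multiunit activity filtered at 0.5–3 kHz.
3. Using 40 Hz trains of four pulses in normal ACSF, turn up the current until UP states occur trial after trial, and image them. The usual mouse range of 50–100 μA is only a guide.
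4. Introduce ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, leaving out phosphate and sulfate. An alternative is 40 μM APV.
5. Without touching the stimulator, verify that bursts stop and the early potential keeps its size. Lingering bursts call for a lower current, rechecked in both baths.
6. Average a minimum of nine burst-free trials, and plot cells whose ΔF/F clears three baseline standard deviations over approximately 130 ms.
7. Wash out to show that the original response comes back.
8. Patch several plotted cells to look for latencies under 10 ms with jitter under 1 ms, and calibrate optical detection in cell-attached mode. Finally, add CNQX and APV to identify antidromic cells.

Expect a much sparser map, especially in layers 2/3. It may omit true targets, because high divalents raise spike threshold and APV weakens summation.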